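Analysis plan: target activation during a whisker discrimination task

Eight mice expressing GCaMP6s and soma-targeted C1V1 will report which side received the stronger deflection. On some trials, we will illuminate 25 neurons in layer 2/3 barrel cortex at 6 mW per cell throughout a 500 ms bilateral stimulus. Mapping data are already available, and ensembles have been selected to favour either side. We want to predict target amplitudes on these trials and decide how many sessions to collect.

Predictions will be made by cell class, because even ensembles selected for tuning can consist mostly of untuned neurons. Mapping trials will supply side preference, from the area under the ROC curve (AUC) between sides, and responsiveness, defined as 2 × AUC − 1 for stimulus versus blank.

Let P, S and C denote mean responses to light, whiskers and both. For well-driven, contralateral-preferring neurons, we predict C = P + S. For untuned and ipsilateral-preferring neurons, we predict C = P + S − 0.1 ΔF/F. Net suppression falls on these latter classes, so a shared inhibition term would understate the driven cells by its full value.

A pilot interleaving all three conditions with blanks will estimate D = P + S − C per class and session. We will check that D declines towards zero with responsiveness.

Session numbers will assume a standard deviation for D of 0.07–0.11. Since prior evidence is narrow, we will calculate power for both D = 0.1 and D = 0.05, allowing for only about one imaged cell in seven preferring the contralateral side.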